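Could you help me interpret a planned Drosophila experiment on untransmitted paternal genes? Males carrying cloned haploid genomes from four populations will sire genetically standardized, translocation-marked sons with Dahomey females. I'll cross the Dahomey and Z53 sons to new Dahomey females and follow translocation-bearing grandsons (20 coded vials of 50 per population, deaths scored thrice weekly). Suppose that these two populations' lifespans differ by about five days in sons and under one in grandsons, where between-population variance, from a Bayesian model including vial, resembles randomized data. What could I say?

You could say that the fathers' population of origin affects their sons' lifespan through something other than the transmitted genotype, and that the effect largely or entirely fades by the grandsons.

The sons are genetically standardized and share a maternal stock, so their difference points to a paternal effect, perhaps through sperm, seminal fluid or the mothers' response to their mates. The experiment doesn't distinguish those routes.

Could the grandsons' result simply reflect low power? If vial means have a standard deviation of roughly three days, 20 vials per population give a standard error of about one day for the difference. A persisting five-day gap would be obvious, although a residue of a day or two could be missed. Scoring thrice weekly adds little error when averaged over 1,000 flies per population. The resemblance to randomized data agrees with this, since a Bayesian variance estimate stays slightly positive even without an effect.

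Report the difference and its interval for each generation, and describe the effect as undetectable in grandsons.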